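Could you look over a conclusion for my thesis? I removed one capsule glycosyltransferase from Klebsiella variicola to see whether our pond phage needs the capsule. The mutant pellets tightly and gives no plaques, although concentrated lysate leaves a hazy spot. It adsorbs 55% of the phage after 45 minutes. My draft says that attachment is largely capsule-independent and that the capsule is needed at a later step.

That conclusion needs more support. Tight pellets show that bulk capsule is gone, but large polymer can remain, even after deletion of wcaJ. A different mutant with the same appearance might bind almost nothing. Your hazy spot could reflect a phage enzyme acting on leftover material.

1. Add at least one mutant in another capsule gene, and include the wild type.
2. Extract polysaccharide from about 10⁹ CFU of each with hot phenol and water, and remove protein, nucleic acid and lipopolysaccharide.
3. Compare polymer sizes on 12% SDS-PAGE stained with alcian blue.
4. Sample adsorption at 10, 30 and 60 minutes at equal cell densities, ending the wild-type assay before its burst. Percent adsorbed is 100 × (1 − free titre / time-matched cell-free titre).

Rising adsorption confined to mutants with large polymer makes residual polysaccharide the leading candidate. Binding without detectable polymer would favour your draft. The link is correlational and has not held consistently across laboratories, so test it in your strain, and identify any stained material with capsule antiserum.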